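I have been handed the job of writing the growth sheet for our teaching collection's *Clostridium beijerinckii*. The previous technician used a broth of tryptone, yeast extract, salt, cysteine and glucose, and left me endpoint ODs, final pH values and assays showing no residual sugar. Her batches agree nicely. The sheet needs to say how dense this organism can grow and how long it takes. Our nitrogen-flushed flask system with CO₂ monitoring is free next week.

Cells that run out of a trace metal can go on consuming sugar while building hardly any biomass. Her tidy endpoints could therefore describe the broth's limits. *Clostridium ljungdahlii* has this problem in the similar medium YTF, where 20 µM iron(II) gives over half again as much biomass in about half the time. That is a narrow basis for predicting another species, so I need my own test.

Above all, I need the rate curve, with and without iron. If CO₂ production accelerates until glucose vanishes and then crashes, carbon set the limit. If it sits flat with glucose present, I should look for a missing nutrient before blaming her low pH readings.

An early bump could mislead me, so I'll include broth without glucose and wash the inoculum anaerobically. A bump there too means growth on complex ingredients.

If I see a plateau, I'll double the tryptone, the yeast extract and then both. A later onset would suggest that they bring in the limiting substance. To identify it, I'll give single supplements to flasks from a common preculture. Iron goes in as both sulfate and chloride, matched for metal, so I can rule out the anion. Should nothing help, I'll examine pH and accumulated products.

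If iron works, how much do I need? I'll start with 0, 5, 10 and 20 µM and fit CO₂ released before the plateau = a + b × added iron. A flask that never levels off only gives a minimum. Then a/b estimates the broth's own iron, and (expected total CO₂ − a)/b gives my addition. The total must reflect this organism's fermentation and our glucose concentration.

Finally, I'll check that this dose removes the plateau and measure density and time afresh. The sheet will list the supplement and ingredient lots, because a new tub of yeast extract could change the requirement.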